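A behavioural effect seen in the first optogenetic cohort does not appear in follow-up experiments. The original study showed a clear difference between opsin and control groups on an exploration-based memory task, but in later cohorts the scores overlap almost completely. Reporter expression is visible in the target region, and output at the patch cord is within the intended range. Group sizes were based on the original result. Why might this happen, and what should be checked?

The likeliest explanation is that the first cohort overestimated the effect or was a false positive. Exploration scores are noisy, and small studies that reach significance tend to exaggerate effects, leaving follow-ups based on them underpowered. Near-complete overlap across several cohorts favours a small or absent effect, provided the task and manipulation still work.

1. Compare control scores across cohorts and against chance first. If later controls barely discriminate, there is no room to see an impairment, so revisit habituation, objects and delay. Check light timing too, since in a Y-maze novelty task, moving light from sampling to the delay and test can leave even controls at chance, possibly through distraction. If timing changed, pilot controls with each schedule and without light. Unusually good original controls would suggest a lucky first result.

2. Rescore all videos blind with identical exploration and exclusion criteria, checking whether one or two animals drove the original difference.

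3. Verify the manipulation, since fluorescence and cord output do not prove that neurons responded. Compare fibre placement, virus lot, expression time and pulse settings, measure transmission through recovered implants, and confirm the response by recording or, for excitation, c-Fos.

4. Look for changes in sex, age, supplier, experimenter or testing time, and restore the original conditions where possible.

If these checks pass, either accept that the effect is unsupported or run one blinded replication powered for half the original effect, which needs about four times as many animals at the same power. Report all cohorts together, with cohort included in the analysis.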